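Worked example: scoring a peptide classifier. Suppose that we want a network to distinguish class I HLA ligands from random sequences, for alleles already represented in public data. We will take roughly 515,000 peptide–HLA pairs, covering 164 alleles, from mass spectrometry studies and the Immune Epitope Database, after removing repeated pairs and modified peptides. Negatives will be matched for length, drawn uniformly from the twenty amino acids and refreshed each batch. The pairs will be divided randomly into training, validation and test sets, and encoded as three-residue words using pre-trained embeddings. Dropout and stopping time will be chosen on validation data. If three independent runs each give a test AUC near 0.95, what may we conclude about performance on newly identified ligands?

Class I molecules bind short peptides mainly through a few anchor residues, usually the second and the last. Each allele's ligands therefore share a simple motif, which a network can learn from many otherwise unrelated sequences. An AUC of 0.95 means that a true ligand outscores a random sequence about 95% of the time.

We might wonder whether memorisation explains the score, since a random split can place length variants, or one peptide paired with different alleles, on both sides. For that to overturn the result, such relatives would have to dominate the test set while the model did poorly on everything else. Yet these ligands come from thousands of proteins, and anchor motifs alone separate them well from random strings. As a rough illustration, if a fifth of test ligands were remembered and ranked perfectly, the AUC on the remainder would be (0.95 − 0.20)/0.80, or about 0.94. Even at two fifths it would be about 0.92. Newly identified ligands will also sometimes resemble known ones, so some overlap reflects real use.

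The test set played no part in choosing dropout or stopping time, and agreement among three runs shows that the score is not a lucky initialisation. We may conclude that the network should distinguish newly identified ligands from length-matched random sequences well, with an AUC near or slightly below 0.95, for a similar mix of the represented alleles.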